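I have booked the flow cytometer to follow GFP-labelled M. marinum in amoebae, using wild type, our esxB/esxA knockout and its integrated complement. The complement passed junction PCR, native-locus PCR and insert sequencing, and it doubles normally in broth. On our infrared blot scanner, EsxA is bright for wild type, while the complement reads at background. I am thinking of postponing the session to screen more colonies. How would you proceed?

Keep both the booking and the clone. A genetically correct complement can grow roughly like wild type with EsxA below the scanner's detection limit, probably because very little protein is enough. Screening for brighter bands could discard a useful control.

Expect rescue, but verify it, since the supporting evidence is sparse. Run the three strains together on at least three separate occasions. At a preset time, take the fold increase in total cell-associated GFP per culture volume and calculate (complement − knockout)/(wild type − knockout). Accept the clone if this repeatedly approaches one.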